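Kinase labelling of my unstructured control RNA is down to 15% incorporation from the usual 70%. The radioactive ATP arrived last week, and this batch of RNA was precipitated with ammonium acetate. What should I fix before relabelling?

Remove the residual ammonium first, because it strongly inhibits T4 polynucleotide kinase. A week costs phosphorus-32 only about 30% of its activity, which wouldn't explain this drop.

1. Reprecipitate the RNA with 0.3 M sodium acetate, pH 5.2, and three volumes of ethanol. Chill for 30 minutes and spin at full speed for 20 to 30 minutes. Add glycogen if you need a carrier, since tRNA can compete for label.
2. Wash twice with cold 75 to 80% ethanol, air-dry briefly and dissolve in RNase-free water. If RNA is scarce, a water-equilibrated G-25 spin column is a good alternative to precipitation.
3. Remeasure the concentration, because too little RNA also lowers the fraction of ATP incorporated.
4. Label about 10 pmol in 20 µl with 10 units of kinase, fresh buffer and your usual amount of ATP for 30 to 60 minutes at 37 °C.

Label an oligo that has worked before alongside it. If both are poor, replace the kinase and buffer, then suspect the ATP. If only this RNA is poor, check its integrity on a denaturing gel and confirm that it has a 5′ hydroxyl. An in vitro transcript needs dephosphorylating, with the phosphatase removed or inactivated before labelling.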